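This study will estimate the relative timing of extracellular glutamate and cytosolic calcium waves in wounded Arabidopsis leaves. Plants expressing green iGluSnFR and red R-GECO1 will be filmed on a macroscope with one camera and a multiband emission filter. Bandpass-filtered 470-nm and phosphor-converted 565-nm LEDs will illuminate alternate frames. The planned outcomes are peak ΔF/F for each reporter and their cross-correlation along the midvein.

Analysis will be conditional on validating the red frames. Indicator spectra alone cannot do this, because the 565-nm LED's secondary emission near 425 nm may pass its bandpass and excite iGluSnFR. The added green fluorescence would reduce calcium ΔF/F and could make the waves appear more synchronous.

A 450-nm longpass will therefore be installed in that LED's path. As the magnitude of leakage is unknown, leaves expressing only iGluSnFR will be imaged with and without it. A reduction in 565-nm frames exceeding ordinary transmission loss will count as leakage, and affected recordings will be replaced.

Next, both purified proteins and a buffer blank will be imaged across powers and exposures. At each ratio of LED energies (power × exposure), the slope of blank-subtracted off-peak against on-peak fluorescence will define each protein's crosstalk ratio C.

Where red contamination is appreciable relative to the green signal, F470 − C(red) × F565 will replace F470 before normalization, using C at our settings. Neighboring values of C will also be tried, with a negative zero-lag dip flagging possible overcorrection. Zero correlation will not be a target.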